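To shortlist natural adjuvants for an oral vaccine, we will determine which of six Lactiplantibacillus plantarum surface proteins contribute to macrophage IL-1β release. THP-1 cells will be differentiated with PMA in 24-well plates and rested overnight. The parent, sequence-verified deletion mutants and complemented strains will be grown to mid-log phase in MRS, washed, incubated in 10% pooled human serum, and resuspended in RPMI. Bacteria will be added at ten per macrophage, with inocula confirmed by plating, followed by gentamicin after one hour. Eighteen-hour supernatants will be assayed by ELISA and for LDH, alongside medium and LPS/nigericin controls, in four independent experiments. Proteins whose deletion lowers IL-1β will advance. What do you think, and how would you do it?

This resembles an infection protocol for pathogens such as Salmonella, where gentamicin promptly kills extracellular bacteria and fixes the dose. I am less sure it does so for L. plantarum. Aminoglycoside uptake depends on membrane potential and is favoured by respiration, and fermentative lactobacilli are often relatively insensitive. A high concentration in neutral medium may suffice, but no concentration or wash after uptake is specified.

Plating the medium after treatment would settle that easily. Yet even with perfect killing, would the dose be the same for every strain? What remains is whatever the macrophages swallowed in one hour, and these deletions alter the very surface that binds serum opsonins and phagocytic receptors. Ten bacteria added per cell could give quite different numbers inside.

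If release follows ingested load, a mutant half as stimulatory but taken up twice as well would look normal, and I would discard a real contributor. A poorly ingested mutant could advance without lacking any stimulus. Complementation restores uptake too, so it cannot separate these cases, and inoculum counts and LDH do not measure load. IL-1β does not always depend on uptake, though, so I could not simply divide it by bacterial counts.

I would make two changes. First, I would measure uptake alongside IL-1β for every strain, with and without serum, by washing, lysing and plating parallel wells after an hour of gentamicin at a dose confirmed to kill extracellular bacteria. Second, wherever uptake differs from the parent's, I would titrate the inoculum and compare release at matched intracellular loads before advancing or dropping that protein.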